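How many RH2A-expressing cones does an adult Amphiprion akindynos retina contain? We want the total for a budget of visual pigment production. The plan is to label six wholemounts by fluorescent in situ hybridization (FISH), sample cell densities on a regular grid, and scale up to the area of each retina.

A cone enters a FISH count only if it survives processing and is detected, so:

Counted density = true density × fraction retained × fraction detected.

Any deficit carries into the total. In this species, FISH maps generally run lower than morphological ones and vary more, though neither the gap's size nor the responsible factor is known.

RH2A occupies one member of nearly every double cone. Counting each pair once therefore gives:

RH2A total ≈ Σ (local double cone density × area represented).

Confirm that identity by FISH, then calculate the sum from fixed, unhybridized retinas.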